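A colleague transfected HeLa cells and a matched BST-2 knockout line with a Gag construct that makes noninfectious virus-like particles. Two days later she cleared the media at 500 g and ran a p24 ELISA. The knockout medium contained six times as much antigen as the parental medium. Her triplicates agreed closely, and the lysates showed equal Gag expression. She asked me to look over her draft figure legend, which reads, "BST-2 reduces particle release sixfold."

Her data support a sixfold reduction in supernatant antigen, which is a probable lower bound on the particle effect. BST-2 tethers particles but need not hold back free capsid protein, and the ELISA detects both. Most of the parental signal may therefore be non-pelletable. A 5–8-fold difference in cleared medium can conceal roughly 20–40-fold in particles, however good the replicates and expression controls are.

I would ask her to save some of each medium and spin equal volumes at 23,000 g for three hours. She should assay input, pellet and remaining liquid, convert to amounts, and confirm that the fractions add up, since a lost pellet exaggerates restriction. The figure should show knockout pellet antigen divided by parental pellet antigen, adjusted for cellular Gag. An immunoblot of serially diluted knockout pellet would check both that ratio and Gag processing.

Findings differ between labs, so she should calculate pellet/input for each line. If those fractions match, sixfold stands. Until then, her legend should say "supernatant p24."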